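Add repressor to a T7 promoter in E. coli, and output falls to a plateau that stays above background. This floor rises with promoter strength and polymerase supply, possibly because polymerase slips in after DNA replication. Models that omit it overstate repression. In general, whatever escapes a shutdown grows with the drive behind it.

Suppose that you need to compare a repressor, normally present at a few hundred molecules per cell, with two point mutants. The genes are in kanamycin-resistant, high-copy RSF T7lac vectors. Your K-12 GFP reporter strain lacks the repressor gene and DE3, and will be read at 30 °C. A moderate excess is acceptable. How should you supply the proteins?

Here too it is tempting to enter an output as zero. Missing T7 polymerase corresponds to saturating repressor, and copy number could magnify what remains. Ignoring it would underestimate expression and prompt avoidable cloning.

The match is partial, because this remainder can be tuned. Without T7 polymerase, a high-copy T7lac plasmid can give IPTG-dependent levels above native, possibly through host transcription. Evidence comes from one regulator, so run a pilot.

1. Transform the existing plasmids directly.
2. Grow with 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM for range.
3. Harvest at OD600 0.6 and immunoblot, normalising to total protein.
4. Subclone if protein is undetectable or unresponsive.
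5. Otherwise choose doses that equalise the three proteins, and include empty vector at each.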